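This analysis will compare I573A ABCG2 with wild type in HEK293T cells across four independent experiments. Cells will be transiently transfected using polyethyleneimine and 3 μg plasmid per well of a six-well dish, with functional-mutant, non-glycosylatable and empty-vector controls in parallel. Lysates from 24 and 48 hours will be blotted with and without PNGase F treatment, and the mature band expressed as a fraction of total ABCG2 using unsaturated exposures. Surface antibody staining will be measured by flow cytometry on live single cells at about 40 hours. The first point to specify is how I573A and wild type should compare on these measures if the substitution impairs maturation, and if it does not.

Transient expression produces a lot of protein quickly, so some immature ABCG2 is expected even for wild type, especially at 24 hours. Could that load, or the short time available, create an apparent defect in I573A? Wild type and the functional mutant face the same dose and timing, so general congestion would show in their lanes too. Passage through the Golgi takes a few hours at most, leaving ample time by 48 hours. A mutant that lags while those controls mature is being processed less efficiently, and the comparison can be read directly.

If I573A impairs maturation, its mature fraction will be consistently below wild type across the four experiments, with more signal in the faster, core-glycosylated band. PNGase F should collapse both forms to the position of the non-glycosylatable control, confirming that they differ in glycosylation. Surface staining should also be reduced, with empty vector defining background. A deficit at 24 hours that narrows by 48 will indicate delayed maturation, while one that persists will indicate a more severe defect. Total ABCG2 may also fall if retained protein is degraded.

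If maturation is unaffected, I573A will resemble wild type in mature fraction at both times, in its PNGase F shift and in surface staining. We will report the paired differences from wild type with confidence intervals, taking a reproducibly lower mature fraction with reduced surface staining as evidence of impaired maturation and delivery.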